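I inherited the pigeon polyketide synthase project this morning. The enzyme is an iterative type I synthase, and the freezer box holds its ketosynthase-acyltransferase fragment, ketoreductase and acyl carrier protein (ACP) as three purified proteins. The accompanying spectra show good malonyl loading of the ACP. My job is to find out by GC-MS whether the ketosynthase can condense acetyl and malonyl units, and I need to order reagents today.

I'll order *E. coli* holo-ACP and run it beside the pigeon carrier in my first assay, at equal holo concentrations. Those spectra don't show productive contact: a detached ACP can load well yet give nothing with its own active ketosynthase. A naturally free carrier may work where new linkers and conditions fail, though the precedent is just one bird enzyme. I'll verify priming and both carriers' loading, then compare ketosynthase-dependent 3-hydroxybutyrate formation. Product with either establishes activity. If neither works, I'll also question the ketosynthase fragment and try the whole protein.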